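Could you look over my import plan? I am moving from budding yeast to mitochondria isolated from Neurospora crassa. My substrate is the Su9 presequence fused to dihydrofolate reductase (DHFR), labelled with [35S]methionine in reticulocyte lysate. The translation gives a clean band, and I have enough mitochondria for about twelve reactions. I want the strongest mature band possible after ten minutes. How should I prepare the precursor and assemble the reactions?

Leave the precursor in its lysate and pipette it straight into the mitochondria. You may be advised to precipitate it with ammonium sulfate and unfold the DHFR in 8 M urea. With a strong presequence like Su9, that can lower import, probably because it strips away targeting factors supplied by the lysate.

Warm about 50 µg of mitochondria per reaction for ten minutes at 30°C in import buffer with 2 mM ATP and 2 mM NADH. Add undiluted lysate last and mix at once. Begin at 1% by volume, then titrate lysate and mitochondria until the signal levels off. Stop with a tenfold dilution into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4. Digest with 100 µg/ml proteinase K for 30 minutes on ice.

This advice comes from budding yeast, so spend four reactions checking it. Import untreated and urea-treated portions of one translation, each with and without membrane potential, since folded DHFR can survive protease outside mitochondria. Keep whichever preparation gives more potential-dependent, protected mature protein.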